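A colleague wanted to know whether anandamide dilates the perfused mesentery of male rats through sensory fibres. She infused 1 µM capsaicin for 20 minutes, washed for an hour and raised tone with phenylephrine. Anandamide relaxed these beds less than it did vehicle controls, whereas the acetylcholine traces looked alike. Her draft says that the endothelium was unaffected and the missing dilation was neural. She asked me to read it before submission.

The acetylcholine traces cannot support that sentence. Calcitonin gene-related peptide (CGRP) released by capsaicin can shut down almost all stimulated endothelial nitric oxide (NO) synthesis during her washout. Acetylcholine still works because prostanoids take over and hyperpolarization persists. Any NO-dependent part of the anandamide response would then be counted as neural.

I asked first for companion beds, tested before capsaicin or vehicle and an hour afterwards. She should perfuse 10 µM indomethacin for 15 minutes and maintain it, contract with 70 mM KCl substituted for sodium, and give 100 nM acetylcholine for one minute. Weaker relaxation, with a preserved response to the NO donor SNAP (300 nM, two minutes), reveals an endothelial deficit.

She should then repeat the anandamide comparison at matched phenylephrine tone, with indomethacin and 100 µM nitro-L-arginine, allowing the latter at least 45 minutes. A remaining gap supports nerves, particularly if 300 nM CGRP(8–37) also inhibits anandamide in beds never given capsaicin. Meanwhile, her draft should say "capsaicin-sensitive" and name both possible mediators.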